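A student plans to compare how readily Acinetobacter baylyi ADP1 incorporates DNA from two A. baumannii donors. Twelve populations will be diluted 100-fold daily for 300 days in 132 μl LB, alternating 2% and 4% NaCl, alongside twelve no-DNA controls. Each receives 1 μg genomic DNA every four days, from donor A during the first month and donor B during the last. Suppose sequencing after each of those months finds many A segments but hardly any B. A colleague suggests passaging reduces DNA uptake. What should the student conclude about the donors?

The comparison assumes that both donors meet an equivalent recipient. Donor A meets nearly ancestral ADP1, whereas donor B meets its descendants after about 270 transfers. At 6.6 generations per 100-fold dilution, that is roughly 1,800 generations. Using the same populations, medium and DNA dose does not cancel this difference, because donor identity is completely confounded with recipient history.

The colleague's concern is therefore the first to weigh. Competence requires costly machinery and offers little benefit during months in rich broth without added donor DNA. Mutations in any of many genes can disable it, and ADP1 has an active insertion sequence, IS1236, that readily disrupts genes. ADP1 is known to lose transformability during prolonged passage, and 1,800 generations is ample time. A tenfold or greater decline is plausible and could explain the whole result. The no-DNA controls cannot correct for it, since they show no donor segments whether they remain competent or not.

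A second difference is that sequencing mainly detects segments that have become common. Early populations are adapting quickly to LB and salt, so imported segments can confer a benefit or hitchhike with beneficial mutations. Sweeps are usually slower in adapted populations, so B segments could stay below detection even with equal uptake. This bias also favours A. A real donor difference in sequence divergence, methylation or DNA quality remains possible, but two members of the same species need not differ much.

The student cannot conclude that A is more readily incorporated than B. The likeliest explanation is that the recipients lost much of their competence, with slower adaptation perhaps contributing. The donors should be compared side by side in ancestral ADP1, using equal amounts of similarly intact DNA. Freezing populations at day 270 and transforming them and the ancestor with the same marked DNA would directly test the colleague's suggestion.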